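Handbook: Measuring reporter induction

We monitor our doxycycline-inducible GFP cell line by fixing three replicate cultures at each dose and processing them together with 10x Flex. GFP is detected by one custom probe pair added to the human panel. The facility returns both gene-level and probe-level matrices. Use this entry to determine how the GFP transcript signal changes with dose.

1. Take GFP counts straight from the gene matrix. Totals can conceal very unequal contributions when several probes are summed, but GFP has a single pair, leaving nothing to discard or average.
2. Remove poor cells and doublets, because they distort the counts.
3. Sum each gene's counts by culture and normalize for library size, because cultures are the replicates and their sequencing depths vary.
4. Plot normalized GFP against dose. The same probe measures every sample, so its efficiency largely cancels in the comparison.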